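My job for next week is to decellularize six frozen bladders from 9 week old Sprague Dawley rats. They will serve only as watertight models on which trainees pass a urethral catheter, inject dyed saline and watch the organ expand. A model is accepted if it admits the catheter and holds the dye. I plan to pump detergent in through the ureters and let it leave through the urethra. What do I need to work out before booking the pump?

I should first decide whether filling with detergent is acceptable. It is a problem when the product is a scaffold whose composition counts. Filled bladders keep two to three times more DNA per wet weight than ones drained through a cut apex, and they have much less collagen and glycosaminoglycan. If I were making patches, I would cut.

These, however, only have to take a catheter and hold liquid. Nobody will implant, seed or assay them, and a missing apex would let the dye pour out. My original arrangement suits the job, so I'll work as follows.

First, I'll thaw the bladders and trim the fat, taking care not to nick the wall. I'll leave both ureters long enough to tie and keep as much urethra as possible for the trainees.

Second, I'll secure a cannula in each ureter and push a little saline through to confirm that it exits by the urethra. I don't want to pump against a blocked outlet.

Third, I'll run the pump at 3 ml/min, giving 1% Triton X-100 for 6 hours, deionized water for 1 hour and 1% SDS for 2 hours. I'll look in periodically for kinks or slipped ties. Some nuclear material will remain, which has no bearing on catheter practice.

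Fourth, I'll wash everything thoroughly so that nobody handles leftover detergent and the dye doesn't foam.

Fifth, I'll withdraw the cannulas and ligate the ureters. Then I'll test each model as it will be used, by passing a catheter, instilling dyed saline and resting it on white gauze to reveal leaks. Those that pass will go into cold buffered saline until the session.

There is no call for DNA assays or nuclease here. I'll book nine hours plus setup and washing time, and perfuse all six whole.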